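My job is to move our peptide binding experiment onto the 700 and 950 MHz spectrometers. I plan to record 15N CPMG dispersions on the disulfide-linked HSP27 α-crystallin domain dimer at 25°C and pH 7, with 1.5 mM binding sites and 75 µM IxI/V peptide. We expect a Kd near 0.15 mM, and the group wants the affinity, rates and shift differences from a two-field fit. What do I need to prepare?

The protein is in large excess and at ten times the expected Kd, so nearly all the peptide will be bound. That makes Kd very sensitive to the bound protein fraction, pB. A twofold shortfall in pB inflates it roughly tenfold.

With this domain, giving free and bound protein the same R2 produces a Kd error of that size, despite a good fit and correct shift differences. The peptide probably exchanges between bound conformations, raising bound R2. Changing magnets is no reason to trust that assumption, so I will work as follows.

1. I will run an HSQC titration to about 95% saturation and compare its Kd with the CPMG value, even if the peaks look sharp.
2. If groove peaks stay weak, I will check that a lineshape fit including free-bound exchange still needs a large bound R2.
3. I will verify both concentrations, since missing peptide also lowers pB.
4. If weak peaks accompany a mismatch, I will float bound R2 and fix pB = [S − √(S² − 4PL)]/(2P). Here P is total sites, L is total peptide, and S = P + L + Kd, using the titration Kd.
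5. As a cross-check, I will free pB, fix bound R2 from the near-saturation lineshapes, and see where Kd lands.

Is this certain to work? No. Fixing pB accommodates both datasets and barely changes the shifts, but it costs me an independent Kd and hasn't been shown to improve the rates. The cross-check is also unproven, because CPMG pulses can refocus some exchange broadening.

I will book the titration first. If the cross-check reaches the titration Kd, I will keep unequal R2. Otherwise, I will examine the active peptide concentration and the binding model before releasing rates.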